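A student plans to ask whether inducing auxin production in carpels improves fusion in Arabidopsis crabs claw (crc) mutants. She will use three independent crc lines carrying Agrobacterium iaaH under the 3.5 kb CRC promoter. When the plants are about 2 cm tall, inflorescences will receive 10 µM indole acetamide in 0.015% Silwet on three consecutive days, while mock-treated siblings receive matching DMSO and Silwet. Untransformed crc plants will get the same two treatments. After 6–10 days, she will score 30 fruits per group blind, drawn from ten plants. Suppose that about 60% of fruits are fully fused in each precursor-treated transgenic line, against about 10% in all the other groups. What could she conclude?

The iaaH enzyme converts indole acetamide into the auxin indole-3-acetic acid. The CRC promoter places that enzyme in developing carpels, so extra auxin should be made there when the precursor is supplied. If this improves fusion, the improvement should require both the transgene and the precursor, which is the pattern obtained.

The main alternative is that indole acetamide acts by itself, or is converted by the plant's own amidases throughout the inflorescence. In that case, treated untransformed mutants should also improve, but they remain at about 10%. Mock-treated transgenic siblings also remain at 10%, so neither the construct alone nor the DMSO and Silwet explains the rescue. Agreement among three independent lines makes an insertion-site effect very unlikely, and blind scoring guards against generous judgements of fusion.

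Fruits on one plant are not fully independent, so the analysis should treat the plant as the unit. Even so, about 18 fused fruits out of 30 against about 3, drawn from ten plants per group and repeated in every line, is too large and consistent a difference for that to overturn.

She could conclude that inducing auxin production in the CRC expression domain substantially improves carpel fusion in crc mutants, raising the share of fully fused fruits from about 10% to about 60%. Locally produced auxin can therefore partly compensate for the loss of CRC in this process.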